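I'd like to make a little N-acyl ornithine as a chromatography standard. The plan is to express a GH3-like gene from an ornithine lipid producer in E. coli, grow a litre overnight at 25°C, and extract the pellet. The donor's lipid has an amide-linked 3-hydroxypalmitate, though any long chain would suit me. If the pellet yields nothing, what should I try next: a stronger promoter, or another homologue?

Both options leave the cell in charge of delivering your starting materials. A catalyst moved into a foreign host can use only what that host leaves available, and if one ingredient is missing, more catalyst won't help.

Your enzyme is expected to activate free fatty acid, which is probably scarce in E. coli. That explanation is unproven, but an active enzyme of this kind can make nothing detectable in living cells, so you could end up replacing a perfectly good gene. Feeding the culture may fail too, since incoming fatty acids become acyl-CoA.

Keep the construct and try it in crude lysate. Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, resuspend in Tris, and sonicate for 20 minutes. Make up to 200 µL with 100 µL of extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, for which 1 mM is an untested starting point. Incubate for an hour at 30°C beside an empty-vector control, extract by Bligh–Dyer, and pool several reactions.

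Set up palmitate and 3-hydroxypalmitate separately. The hydroxy acid can give a far weaker signal despite its place in the natural lipid, so palmitate is the better bet for your standard. Look for its product at [M+H]⁺ 371.327.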